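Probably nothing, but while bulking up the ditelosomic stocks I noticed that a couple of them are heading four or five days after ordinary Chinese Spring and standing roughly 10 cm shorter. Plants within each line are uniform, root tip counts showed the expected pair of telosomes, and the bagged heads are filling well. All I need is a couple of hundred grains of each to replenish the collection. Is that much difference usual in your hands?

Yes, that much difference is normal for ditelosomics. Each line lacks a whole chromosome arm, and genes affecting height and heading are spread over many arms, so four or five days and 10 cm are unremarkable. With uniform plants, the expected telosomes and good seed set under the bags, you can carry on as you are.

For a couple of hundred grains, ten to fifteen well-filled bagged heads per line should be plenty. Take them from several plants, and let the later lines ripen fully before you stop watering. Dry the grain well and store it cold in sealed packets, keeping a little of the old seed as a reserve.

It's worth adding the height and heading differences to the stock record, so the next person knows to expect them.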